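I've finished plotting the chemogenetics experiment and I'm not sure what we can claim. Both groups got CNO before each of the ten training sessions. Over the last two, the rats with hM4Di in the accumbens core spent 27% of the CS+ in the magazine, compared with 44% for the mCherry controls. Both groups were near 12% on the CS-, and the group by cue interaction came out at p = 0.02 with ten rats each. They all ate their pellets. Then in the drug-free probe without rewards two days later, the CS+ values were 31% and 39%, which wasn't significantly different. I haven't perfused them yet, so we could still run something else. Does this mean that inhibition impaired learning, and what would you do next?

Not yet. You can claim that CNO reduced CS+ magazine time in hM4Di rats, but that could reflect learning or performance, including a possible shift to brief visits with discrimination intact. Similar CS- responding and pellet consumption argue against gross impairment, though not against reduced cue-driven motivation. The probe is inconclusive: the gap went from 17 points to 8, and ten rats per group could easily miss a real difference that size.

Before perfusing, I'd do the following:

- Analyse and report entries and latency alongside time. Add each rat's own first principal component of the three, z-scored across its pooled trials and signed toward approach. A group by cue interaction there too better supports poorer discrimination, while one confined to time suggests altered response style.
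- Reanalyse the probe using CS+ minus CS-, with a confidence interval, and inspect the first few trials, since extinction can hide a difference.
- Retrain drug-free until the groups converge, probably three to five sessions. Immediate recovery favours performance, while gradual catching up suggests weaker learning.
- Test every rat under CNO and vehicle in short unrewarded probes, using the original dose and timing. Counterbalance the order, leave at least 48 hours between tests, and put a rewarded session between them.

If CNO reduces established responding only in hM4Di rats, you have an expression effect, though an additional learning effect remains possible. If it clearly doesn't, and the training deficit extends beyond time, impaired acquisition becomes the better explanation. A firm claim would need a new cohort crossing CNO or vehicle in training with CNO or vehicle at test, which also addresses state dependence.

Afterwards, map viral expression blind to behaviour, with exclusion rules set beforehand.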